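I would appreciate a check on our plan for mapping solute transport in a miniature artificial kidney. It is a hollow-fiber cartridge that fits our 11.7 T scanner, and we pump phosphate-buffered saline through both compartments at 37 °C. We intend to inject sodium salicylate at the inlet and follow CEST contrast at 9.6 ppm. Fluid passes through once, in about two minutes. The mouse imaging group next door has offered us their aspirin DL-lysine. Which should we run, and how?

A quick run with your neighbors' agent would give nearly blank maps, which you could mistake for poor transport across the fibers. Aspirin has no exchangeable phenolic proton until it is hydrolyzed.

It can beat sodium salicylate in a mouse kidney because blood and liver esterases activate it within minutes, apparently leaving delivery to determine the contrast. Your circuit carries only buffered saline, and spontaneous hydrolysis during a two-minute passage is negligible. Go ahead with sodium salicylate.

With the pump running, acquire a B0 map, an unsaturated reference M0 and baseline saturated images, starting with 6 µT for 3 seconds. Infuse salicylate at a constant concentration until the images stabilize. Calculate ST = 1 − Mz(+9.6 ppm)/M0, where Mz is the saturated signal, and subtract baseline ST. Calibrate against known salicylate concentrations at the same pH, temperature and flow rate, since each can affect the contrast. Let the cartridge's transit time set the scan schedule, and assay both outlets to check the transport you infer.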